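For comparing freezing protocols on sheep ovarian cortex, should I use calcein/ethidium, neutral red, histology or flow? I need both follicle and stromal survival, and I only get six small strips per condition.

I'd use histology as the main comparison, backed by calcein/ethidium on a small piece of each strip. Histology shows follicles and stroma in the same section, while calcein/ethidium catches membrane damage in cells that still look normal.

Thaw the strips and culture them for about 24 hours, since freezing injury takes time to show. Then fix two thirds of each and keep the rest for live staining. Spread each animal's tissue across all protocols and include fresh controls, because follicle density varies enormously.

Fix in 4% formaldehyde, cut 5 µm serial sections and stain every tenth with H&E. Score blind, counting only follicles with a visible oocyte nucleus, and aim for at least 100 per condition. Report the percentage that are normal, along with stromal cell density and pyknosis. TUNEL on spare sections strengthens the stromal result. Bouin's gives better morphology but is poorly suited to TUNEL.

Chop the live piece and digest it in about 1 mg/mL collagenase at 37°C for 45 to 60 minutes, then stain with 2 µM calcein AM and 4 µM ethidium homodimer for 30 minutes. Count follicles and stromal cells separately. Keep digestion identical throughout, as it destroys some damaged cells and can flatter the result. If you have a confocal, staining thin undigested slices avoids this, provided you image below the cut surface. In dense matrix, though, calcein AM can miss live cells while ethidium still labels dead ones, so viability reads falsely low. Ovarian cortex may not have this problem, but check that fresh stroma stains green at your imaging depth, and keep the digestion if it doesn't.

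Neutral red is the better choice if you need to find living follicles and keep culturing the tissue, but it tells you little about stroma or dead follicles. I'd skip flow unless you need particular stromal populations, since it uses up tissue and doesn't suit intact follicles.

Practise on spare cortex first, including a fresh piece to confirm that live follicles and stroma both stain, and a piece frozen without cryoprotectant to confirm that both readouts detect damage.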